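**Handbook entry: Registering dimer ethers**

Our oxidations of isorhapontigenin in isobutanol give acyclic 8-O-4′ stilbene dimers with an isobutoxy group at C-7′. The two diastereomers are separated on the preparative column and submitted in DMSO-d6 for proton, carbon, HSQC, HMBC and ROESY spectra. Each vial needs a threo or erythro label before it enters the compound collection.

A quick reading of J(7′,8′) could label both vials threo. In DMSO-d6, neither couplings nor ROEs distinguish these isomers, even without a 7′-hydroxyl.

1. Identify C-7′ and C-8′ through HSQC and HMBC, because ethers reverse the order found in alcohols.
2. Overlay carbon spectra acquired under matching conditions. Register the ether with both signals about 0.5–1 ppm higher as provisionally threo.
3. Because that margin is narrow, recheck in acetone-d6, including the corresponding alcohols if available. Expect roughly 7 Hz for threo alcohols and 6 Hz for erythro. This check is untested for ethers.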